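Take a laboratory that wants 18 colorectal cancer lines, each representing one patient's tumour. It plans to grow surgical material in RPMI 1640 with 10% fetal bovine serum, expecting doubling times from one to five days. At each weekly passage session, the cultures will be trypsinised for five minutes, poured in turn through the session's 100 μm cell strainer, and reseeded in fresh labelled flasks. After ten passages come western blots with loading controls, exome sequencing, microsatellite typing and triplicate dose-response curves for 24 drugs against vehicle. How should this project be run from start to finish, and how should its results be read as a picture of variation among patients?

I want each line to differ from the others because of its patient, so I start with what they share. The medium and trypsin are common treatments, but the strainer physically connects the cultures. Its mesh retains liquid and clumps from each suspension, and the next suspension washes live cells into a correctly labelled flask.

Could that transfer be too small to matter? In a week, a line doubling daily completes seven doublings, while one doubling every five days completes 1.4. That is roughly a fiftyfold advantage per passage, so one fast cell in ten thousand could become the majority in about three weeks. With ten passages and fresh transfers at each, I expect takeover of slow lines poured after fast ones. The error cannot cancel, because it consistently favours fast growers.

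Loading controls, vehicle wells and triplicates would all look fine, since they sample the same replaced culture. Exomes and microsatellite profiles could expose duplicates if compared for identity, but instability typing alone would not, and assigning origin needs patient reference material.

I also expect selection in serum, with some tumours failing to establish or yielding fibroblasts. That limits representativeness, though less severely than losing patient identity.

As written, I would expect mixtures and duplicates of a few fast lines, with shared mutations and drug responses falsely suggesting similarity among patients. I would bank tumour and normal tissue at surgery, collect more than 18 specimens, and handle one culture at a time with its own new strainer, pipettes and reagent aliquots. I would freeze early stocks, confirm epithelial tumour content, and match STR or SNP profiles to each patient early and at passage ten, before the blots, exomes and growth-corrected drug assays. Only authenticated lines would count, and they would represent variation among tumours able to grow in this medium.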